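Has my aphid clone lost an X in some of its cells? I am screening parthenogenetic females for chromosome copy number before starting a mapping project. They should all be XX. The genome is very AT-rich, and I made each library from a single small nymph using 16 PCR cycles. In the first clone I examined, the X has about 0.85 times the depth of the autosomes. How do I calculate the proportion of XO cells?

You first need to know what an ordinary XX aphid looks like with your preparation. The simple calculation gives 30% XO cells, but uneven amplification could explain all of it. In the nematode Strongyloides ratti, normal females can have X coverage near two-thirds of autosomal coverage, which is put down to a GC deficit of merely two points or so. That isn't seen in every lab and may not carry over to aphids, so test it and don't borrow the number.

Compare the GC distributions of your X and autosomes, taking even a small offset seriously. Then sequence several females from a karyotyped XX clone, keeping template amount, polymerase, cycles, platform and filtering unchanged. If their mean X:autosome ratio is b, your XO fraction is 2(1 − 0.85/b), provided the cells contribute equal DNA.

Controls near 0.85 would leave no evidence of loss. Real loss should lower coverage relative to controls evenly across X scaffolds and GC levels. It should also persist in a PCR-free library, if you can obtain enough DNA.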